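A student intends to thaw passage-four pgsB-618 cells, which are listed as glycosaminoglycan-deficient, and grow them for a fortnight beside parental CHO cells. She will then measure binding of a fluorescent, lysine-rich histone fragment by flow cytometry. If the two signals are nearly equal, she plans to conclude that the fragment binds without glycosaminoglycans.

What might that quick conclusion get wrong? It could miss real glycosaminoglycan binding, because any heparan sulfate-positive cells in the mutant culture push its signal towards the parent's.

Why is passage four no protection? Even an early stock can contain such cells, and they can become the majority within her fortnight.

What should she do? She should stain both lines with anti-heparan sulfate antibody at the assay passage, looking for a positive parent and a uniformly negative mutant histogram. She must subclone a mixed stock, or substitute a verified one, before interpreting binding.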